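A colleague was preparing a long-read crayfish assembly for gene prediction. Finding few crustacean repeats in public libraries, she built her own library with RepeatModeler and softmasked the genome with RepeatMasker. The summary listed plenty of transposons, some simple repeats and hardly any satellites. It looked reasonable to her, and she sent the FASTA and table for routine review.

The mask may be far from complete. These programs target interspersed elements and short tandem units, so they can miss most long arrays, and a low satellite figure proves little. She should hardmask the interspersed repeats in a copy and run Tandem Repeats Finder on it with `2 7 7 80 10 50 500 -d -h -l 10`. The merged union of both searches should define her repeat total and the softmask on the original assembly. Her class percentages need ranges from a second pipeline, such as HiTE, even if the interspersed totals agree.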